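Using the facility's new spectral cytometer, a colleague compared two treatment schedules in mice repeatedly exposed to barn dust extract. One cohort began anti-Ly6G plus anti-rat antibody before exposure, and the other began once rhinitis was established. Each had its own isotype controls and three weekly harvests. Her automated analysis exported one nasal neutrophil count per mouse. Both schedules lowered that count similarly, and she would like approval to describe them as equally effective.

**Review:** Matching totals do not establish that the schedules removed the same cells. Nasal neutrophils include Siglec-F+ and Siglec-F− populations, and extended dosing can reduce the first more dependably. Imagine 5,000 of each in controls. Leaving 500 positive and 4,500 negative cells gives 50% depletion, but so does leaving 2,500 of each. Those outcomes test different biological questions, whichever cytometer counts them.

I would revise the work as follows, reusing the files where the staining allows.

1. Keep harvests at treatment days 7, 14 and 21 with dust-exposed isotype controls, and add naive mice for a baseline. Process exposed lungs separately.
2. Give fluorescent anti-CD45 intravenously just before euthanasia to mark cells inside vessels, particularly in lung.
3. Stain Siglec-F and other surface markers, then fix and permeabilise for Ly6G. Spectral unmixing cannot recover a surface epitope blocked by injected antibody.
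4. Select live, single leukocytes that lack the intravenous label and carry CD11b and intracellular Ly6G. Eosinophils are Siglec-F+ but Ly6G−. Make sure the software does not discard cells merely for expressing Siglec-F or CD11c.
5. Divide neutrophils at a Siglec-F boundary set by a fluorescence-minus-one sample. In controls, confirm that the positive side has more CXCR2, CD11c and CD49d and less CD62L.
6. Most importantly, export counts and percentages for both populations beside the totals, for every schedule, tissue and day. Compute 100 × (1 − mean treated count / mean concurrent control count), with confidence intervals, and judge each population against the success threshold.

Compare the schedules on which cells they removed and for how long. Improved rhinitis would implicate a lost population without proving it acted alone, since the antibody binds both. Unchanged rhinitis would not clear a surviving one. Uneven loss is not well established and laboratories disagree, so these counts must show whether it occurs with dust.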